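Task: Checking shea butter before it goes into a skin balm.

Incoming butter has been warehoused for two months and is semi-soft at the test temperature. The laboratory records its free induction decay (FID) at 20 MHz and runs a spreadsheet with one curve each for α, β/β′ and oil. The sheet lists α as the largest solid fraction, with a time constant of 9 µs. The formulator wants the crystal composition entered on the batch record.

Likely fault: That α may be absent. A time constant of 8–10 µs suggests the Gaussian is soaking up β/β′ signal that the lone sinc cannot match.

Remedy:

1. Reacquire with roughly 100 µs of FID, then CPMG echoes until the oil signal has decayed.
2. Confine α to 20 Gaussians, exp[−½(t/T)²], evenly spaced over T = 11–13 µs.
3. Give β/β′ 40 terms exp[−½(Bt)²]·sin(At)/(At), evenly spaced over A = 0.145–0.190 rad/µs, plus 100 exponentials spanning 17–45 µs. Tune B on well-tempered fat, then lock it (usually 0.060–0.067 µs⁻¹).
4. Add 100 exponentials for semisolid (50 µs–2 ms) and 100 for liquid (2 ms–1.2 s). Space all exponential time constants logarithmically.
5. Fit only amplitudes, by non-negative least squares. Divide the four class sums by their total.

Verification: Fit the FID freely to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), keeping parameters positive. If 1/T² + A²/3 is around 0.015 µs⁻² rather than 0.007, the solid is not mainly α.

Record approximate values, with β and β′ together. The windows come from one cocoa butter, so check shea by diffraction.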